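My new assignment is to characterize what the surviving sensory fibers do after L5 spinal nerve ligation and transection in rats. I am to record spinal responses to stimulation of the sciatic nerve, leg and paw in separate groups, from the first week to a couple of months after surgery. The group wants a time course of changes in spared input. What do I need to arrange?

I can't count on L5 staying disconnected. In adult Sprague Dawley rats of either sex, its axons grow around the ligature and back into the sciatic nerve. Sciatic stimulation drives a minority of L5 root filaments by two weeks and most by four, axons arrive in the paw at three to four weeks, and the connection lasts at least ten. I could mistake returning L5 input for strengthening spared input. With another strain or surgical variant, I'd still need to check.

First-week paw responses are safe to call spared. I need precautions from two weeks for the sciatic nerve and leg, and from about three for the paw.

First, at each endpoint from two weeks on, I'll examine the ligature's ventral side under a dissecting microscope. The strand emerges just proximal to the suture and is easy to overlook until it whitens.

Second, before calling any L5 disconnected, I'll stimulate the sciatic nerve during terminal recording from 30–50 µm filaments across most of its dorsal root. L5 must give no evoked response while the L4 root responds, which shows that the stimulus works.

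Third, to follow paw reinnervation, I'll inject 10 µl of Fast DiI, 5 mg/ml in DMSO, under the paw skin just after transection and later search the L5 ganglion for labeled neurons. Label is often still missing at three weeks, when the nerve already conducts, so its absence won't clear an animal.

Most important, to isolate spared input, I'll free the stump with all its regrowth and cut again at the original site immediately before recording. This eliminates evoked L5 responses. Almost all spontaneous L5 firing goes too, which could shift dorsal horn excitability, so I'll report which groups had it done. I'm booking that procedure for every injured group from two weeks onward.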